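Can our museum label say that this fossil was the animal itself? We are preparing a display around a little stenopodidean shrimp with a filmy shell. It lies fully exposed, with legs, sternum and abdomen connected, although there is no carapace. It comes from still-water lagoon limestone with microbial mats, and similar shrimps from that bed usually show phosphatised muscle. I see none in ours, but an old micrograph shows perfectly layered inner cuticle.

The missing carapace on an otherwise connected body is what catches my eye. That pattern suggests moulting, whereas decay usually goes on to part the whole cephalothorax from the abdomen. An exposed corpse can lose its carapace too, but still water and quick covering by mats would make that less likely.

The micrograph cannot support even "probably the animal itself". Using layers that way is a lobster rule, and moults of thin-shelled prawns can retain them right down to the fine inner ones. Few have been examined, so for your species you would need to test the rule on independently identified moults and carcasses.

Muscle decides this, because your bed normally preserves it. Search under ordinary light and a 365 nm lamp. Both shell and muscle glow, so have emission spectra taken from several patches of roughly one square millimetre, using a 410 nm long-pass filter. Divide each by its peak and compare against known muscle and shell from that limestone. If muscle turns up, you have a carcass. If everything matches shell, label it a moult.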